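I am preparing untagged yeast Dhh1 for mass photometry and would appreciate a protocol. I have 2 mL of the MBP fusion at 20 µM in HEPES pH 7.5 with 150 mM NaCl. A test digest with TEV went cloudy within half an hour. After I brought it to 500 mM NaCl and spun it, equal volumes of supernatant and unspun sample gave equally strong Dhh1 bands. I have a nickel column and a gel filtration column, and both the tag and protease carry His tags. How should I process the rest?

Use high salt and a clarifying spin. That routine causes trouble when a condensate ignores salt, as those of Edc3 and Pat1 do. Such proteins end up in the pellet and call for prompt treatment with arginine. Your Dhh1, however, stayed in the supernatant at 500 mM NaCl, so salt already gives you essentially full recovery and there is no reason to look for another additive.

1. Bring the fusion to 25 mM HEPES pH 7.5, 500 mM NaCl and 0.5 mM TCEP. Keep the protein near the concentration you tested, and hold back a little tagged stock as a reserve.

2. Add TEV and follow the digestion on a gel. The protease can be slower in high salt, so allow more time or add more enzyme if uncut fusion remains.

3. Spin for ten minutes at full speed in a chilled microcentrifuge and move the supernatant to a clean tube. Keep the original tube until the preparation is finished.

4. Pass the supernatant over the nickel column in the same buffer with about 20 mM imidazole. The tag, protease and uncut fusion should bind, while Dhh1 flows through. Check the flow-through and wash on a gel.

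5. Run gel filtration, still at 500 mM NaCl, since lowering the salt could bring the cloudiness back. Pool the main peak, leave out anything at the void volume, and measure the concentration. If you concentrate the pool, spin it again before taking that reading.

6. Go to the mass photometer the same day. Dilute to a few tens of nanomolar just before recording, and use matching buffer for the blank and calibrants.

7. Compare the main peak with the expected mass and look for heavy aggregates. Report the salt concentration with your result, because ionic strength can affect oligomerization.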